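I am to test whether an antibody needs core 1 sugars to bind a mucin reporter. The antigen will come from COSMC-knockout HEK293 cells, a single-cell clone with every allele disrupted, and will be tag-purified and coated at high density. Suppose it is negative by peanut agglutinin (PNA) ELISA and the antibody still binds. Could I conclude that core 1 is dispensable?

The obvious worry is unedited cells in the culture, but a fully edited clone disposes of that. What bothers me is that my zero depends on disabling a helper while the catalyst's gene survives. Indirect shutdowns often leave a trickle, and a sensitive readout can make much of it. Plant cells with an inducible growth-hormone gene can leak enough without inducer to grow better, spoiling the supposed baseline.

My trickle would come from the synthase C1GALT1, some of which might fold without its chaperone COSMC. On a crowded plate, a little core 1 could hold plenty of antibody, and I would wrongly call the binding independent of it.

So I couldn't conclude that yet. COSMC knockouts can retain minor core 1 that mass spectrometry sees and PNA misses. Findings differ between labs, so I'll check our antigen, searching for Hex1HexNAc1 (+365.1322 Da) alongside Tn (+203.0794 Da). Since my argument requires true absence, I'll also make the reporter in a C1GALT1 knockout, verify its glycans, and compare binding at the highest coating density.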